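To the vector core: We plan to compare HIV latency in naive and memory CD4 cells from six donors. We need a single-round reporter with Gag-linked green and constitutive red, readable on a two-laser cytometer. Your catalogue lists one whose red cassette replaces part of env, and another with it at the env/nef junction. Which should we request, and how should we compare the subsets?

Reply: Replacing a dispensable part can disable whatever shares its space. A mutation that detaches the gene regulator YAP from one partner also loosens a second, so the first gets undue credit.

Here, that stretch of env doubles as the tat/rev intron. A cassette there can deplete Tat and Rev, which green expression needs, and you would credit your cells with latency made by the construct.

Request the junction version, whose cassette follows the second tat and rev coding exons, although it sacrifices Nef. Labs' findings on placement vary, so transfect it beside its parent and check spliced tat/rev RNA relative to gag. Because the latent fraction falls as inoculum rises, give each subset several doses and compare them at equal percentages of red cells.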